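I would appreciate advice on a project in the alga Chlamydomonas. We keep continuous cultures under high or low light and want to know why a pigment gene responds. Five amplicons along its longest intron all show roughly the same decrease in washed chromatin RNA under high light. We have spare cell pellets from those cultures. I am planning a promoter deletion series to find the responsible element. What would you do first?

First establish that initiation is what changed. Chromatin can hold on to excised introns despite washing. If they are removed slowly from the 5' end, their remnants balance the nascent gradient, and quicker splicing lowers all five amplicons alike. This is improbable in most long mammalian introns, but your alga needs its own check.

1. Run the five assays on total RNA from the spare pellets, calibrated with a common DNA standard.

2. Plot the low-light control by itself. A downward 5'-to-3' slope means lariats are degraded faster than polymerase travels, so an upward high/low ratio indicates slower splicing. With an upward control slope, it suggests faster splicing.

3. Fit both fractions' ratios with signal = F[(L − x)/v + 1/ks + fx/kd], for position x in an intron of length L. Estimate changes in initiation F and splicing rate ks, plus a shared chromatin retention f, using f = 1 for total RNA. Constrain elongation speed v independently, and vary lariat degradation speed kd, including a possible slowdown in high light.

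Start the deletions if an initiation change survives this analysis.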